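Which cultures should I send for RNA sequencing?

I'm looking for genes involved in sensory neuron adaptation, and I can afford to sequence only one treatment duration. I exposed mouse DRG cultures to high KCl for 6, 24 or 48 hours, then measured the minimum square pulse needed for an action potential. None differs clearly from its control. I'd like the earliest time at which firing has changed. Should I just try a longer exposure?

Recheck those durations first, because you may have missed the adaptation. Cells short of sodium current can still spike once to a sudden pulse, yet fail under gradual depolarization, probably because channels have time to inactivate.

Run both 1 s steps and 1 s ramps on each neuron, in 10 pA increments, capping ramps at 1 nA. Extend the steps to fourfold rheobase and count spikes. Cells that fire only to steps stay in the analysis as "ramp threshold above 1 nA." Sequence the earliest duration with clearly higher ramp thresholds or fewer ramp responders than its control.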